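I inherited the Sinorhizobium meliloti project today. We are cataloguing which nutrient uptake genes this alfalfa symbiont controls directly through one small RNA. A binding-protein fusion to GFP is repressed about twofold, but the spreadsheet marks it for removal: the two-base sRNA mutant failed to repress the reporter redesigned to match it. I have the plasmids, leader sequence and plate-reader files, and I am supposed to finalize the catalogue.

What did that redesign actually cover? It changed only the highest-scoring site. If the same stretch of sRNA also lands elsewhere on this message, the mutant lost two footholds and got one back. I could see this failure with a perfectly direct target, so I am relabeling it unresolved.

First I will hide the known hit and search the leader and opening codons against about a dozen bases spanning the mutation. I will read through it myself as well, since short, wobbly matches score poorly.

If I find another, I will draw both helices and order two more reporters, one repaired at the new site and one at both, keeping initiation signals and folding intact. Four reporters with vector, normal sRNA or mutant makes twelve strains. Each reporter gets its own ratio of vector fluorescence to fluorescence with sRNA.

Should only the double repair reverse the preference, I will keep the gene and check by gel shift. Precedent is slim, so I cannot assume it will. Without another site or a rescue, I must weigh misfolding, a bad prediction and indirect regulation.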